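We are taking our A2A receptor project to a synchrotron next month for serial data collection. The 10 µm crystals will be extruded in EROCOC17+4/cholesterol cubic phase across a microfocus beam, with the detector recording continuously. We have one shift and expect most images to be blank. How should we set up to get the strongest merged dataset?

Test a chilled injector, since defaulting to 20 °C may cost data. With femtosecond pulses, such samples give almost double the indexed patterns at 4 °C, though merged data improve much less. That gain is unproven at synchrotrons.

Confirm that crystals and matrix tolerate 4 °C. Then record short blocks at 20, 4 and 20 °C from one loading, with settings fixed and temperatures settled. Drop consecutive repeated orientations and merge equal beamtimes. Reload and repeat if the warm blocks differ widely. Go cold if its merged data beat both by more than their difference, and otherwise stay warm.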